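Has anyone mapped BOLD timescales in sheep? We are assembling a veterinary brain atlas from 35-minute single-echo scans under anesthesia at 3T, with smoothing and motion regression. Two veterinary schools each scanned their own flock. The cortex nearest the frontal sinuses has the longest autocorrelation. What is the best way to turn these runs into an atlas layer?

Regress decay time on temporal signal-to-noise ratio (tSNR) within each flock, then correlate the two residual maps. Simply averaging the raw maps could preserve an artifact. In smoothed human scans, poorly imaged tissue beside the sinuses can look slow even after motion regression, apparently because its noise is itself slow.

For tSNR, divide the voxel's mean from before denoising by its standard deviation across time. For decay, take autocorrelations out to around 100 seconds, or until they plateau, fit a·exp(−bt) + c, and evaluate ln[a/(0.1 − c)]/b. Mark voxels with c ≥ 0.1 as having no crossing, and test another cutoff.

The human evidence is inconsistent and may not carry over to sheep, so draw the decay versus tSNR scatterplot under several smoothing and filter settings. Filtering will also cost you some slow neural signal.

Check whether the frontal patch remains slower than well-imaged sensory cortex after matching on tSNR. Publish the replicating pattern as ranks alongside the tSNR map, noting that shared skull anatomy can reproduce artifacts as well.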